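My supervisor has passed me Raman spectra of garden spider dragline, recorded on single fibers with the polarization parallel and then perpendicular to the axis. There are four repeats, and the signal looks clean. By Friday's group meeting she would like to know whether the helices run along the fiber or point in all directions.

The natural first move is to compare heights at 1658 cm⁻¹. But aligned α- and 3₁-helices pull that band in opposite directions, so together they could pass for disorder. That needn't happen in every silk, so I'll test it. I'll fit both spectra jointly and calculate P = (I∥ − I⊥)/(I∥ + I⊥) at 1266, 1241 and 1416 cm⁻¹ too. Clear polarization at 1266 and 1416 means orientation despite a flat amide I, whereas 1241 alone could be sheets. I'll say "random" only if all four are convincingly near zero.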